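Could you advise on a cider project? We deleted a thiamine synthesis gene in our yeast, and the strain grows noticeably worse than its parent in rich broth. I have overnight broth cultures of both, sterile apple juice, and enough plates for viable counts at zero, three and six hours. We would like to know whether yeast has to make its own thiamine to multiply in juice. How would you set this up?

Most people would wash those overnight cultures, pitch them and compare counts. That could make the gene look unnecessary, because yeast stores thiamine from broth and washing leaves it inside. Cells holding eight times what they need in juice can double three times without any more, enough to cover your whole experiment. Poor growth in broth is no guarantee of empty stores, since demand in juice may differ.

Put your effort into the starter cultures. Verify that the mutant needs thiamine in defined medium, then run a dilution series and pick a concentration that lowers final density without lowering viability. Raise mutant and parent on both this level and a generous one. Pitch each into plain juice and juice with a separately titrated thiamine supplement. Calculate log2(final count/initial count), starting sparsely enough to follow many generations.

A defect confined to the limited mutant and cured by thiamine points to a need for synthesis. If that mutant keeps up throughout, investigate supply from the juice. Carryover is only a possibility in your yeast until you make this comparison.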